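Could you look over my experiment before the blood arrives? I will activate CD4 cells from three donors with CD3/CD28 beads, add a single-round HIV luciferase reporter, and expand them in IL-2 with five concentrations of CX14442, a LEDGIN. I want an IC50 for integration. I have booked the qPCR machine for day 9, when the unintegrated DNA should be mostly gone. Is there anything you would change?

Move your main harvest to day 3. Your compound can silence proviruses as well as prevent them, and expressing T cells appear to be outgrown. By day 9, vehicle wells may have lost so many copies that an effective drug looks inactive, or even seems to increase integration.

1. Include vehicle and a raltegravir series at matched IC50 multiples, as a reference for reduced integration alone.
2. On day 3, run nested Alu-LTR qPCR normalized to a single-copy gene. This excludes unintegrated DNA without waiting. Fit your IC50 to treated copies divided by vehicle copies.
3. Measure protein-normalized luciferase in that harvest. Divide its fraction of vehicle by the integration fraction to estimate expression per provirus.
4. Repeat the qPCR on the same cultures around day 7. Divide late by early copies at each dose. If this retention rises with dose, report the late values as persistence.

The evidence for outgrowth is indirect and comes from few donors, so examine retention in each donor separately. Add days 2 and 4 if you need a precise IC50.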